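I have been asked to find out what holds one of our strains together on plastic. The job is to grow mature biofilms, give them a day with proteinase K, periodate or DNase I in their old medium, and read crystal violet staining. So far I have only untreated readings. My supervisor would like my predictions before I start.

My first instinct is to predict three decreases, but the reading depends on both how much stays attached and how much dye that material binds. Cutting proteins or sugars might slacken the layer without releasing it, so protease and periodate could darken the wells. That mechanism is unproven, and related species won't settle the direction for mine. I should also keep DNA as a candidate scaffold. Neither age nor salt alone rules out a response to DNase.

I need complete buffer controls, cell-free blanks, wells stained at the start of treatment to reveal continued accumulation, and photographs before I dissolve the dye. Then I'll divide each blank-corrected treated reading by its blank-corrected control and test in both directions.

A ratio under one suggests that the target helps build or retain biomass. Near one, I must confirm that the reagent works in spent medium. Over one, I'll count attached cells. Extra cells would suggest growth or better retention, whereas extra colour alone would suggest changed dye binding.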